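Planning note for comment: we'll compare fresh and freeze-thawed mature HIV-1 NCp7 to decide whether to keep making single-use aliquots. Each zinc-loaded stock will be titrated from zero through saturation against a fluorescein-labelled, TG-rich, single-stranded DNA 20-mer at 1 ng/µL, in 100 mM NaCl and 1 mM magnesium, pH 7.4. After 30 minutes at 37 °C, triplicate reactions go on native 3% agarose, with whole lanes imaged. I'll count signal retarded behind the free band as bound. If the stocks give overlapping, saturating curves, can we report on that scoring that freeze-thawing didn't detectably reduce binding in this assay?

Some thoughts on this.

The question is whether freezing reduces the amount of protein able to bind, and the readout is fluorescent DNA displaced from the free band. NCp7 binds TG-rich single strands well, and the stated salt and pH are compatible with that interaction, so failure to form complexes is unlikely.

The next issue is whether bound DNA ends up where it will be counted. NCp7 is small but strongly basic, so binding to a 20-mer adds substantial mass and cancels negative charge, both of which should slow migration. Such a short strand offers little scope for compaction to speed it up. Near saturation, complexes may aggregate or remain at the well, but imaging whole lanes and counting all retarded signal accommodates this without requiring a discrete band. Severe quenching, dissociation or loss of complexes from the gel would tend to produce weak or declining curves, which would be apparent in a full titration.

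Sensitivity also deserves a check. The DNA is roughly 150 nM, which may be well above the dissociation constant, so the curves could mainly reflect stoichiometry and conceal a modest affinity change. That regime is nevertheless well suited to detecting a loss of active protein, because a partly inactivated stock would need more protein to reach saturation. Titrating from zero covers the rising region where that difference would appear. Retained binding would not prove that the zinc fingers or chaperone activity are fully intact, but the proposed statement claims neither.

None of these concerns is likely to undermine the comparison, so go ahead as planned. Overlapping, saturating curves would justify reporting, on that scoring, that the freeze-thaw treatment tested did not detectably reduce binding in this assay.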